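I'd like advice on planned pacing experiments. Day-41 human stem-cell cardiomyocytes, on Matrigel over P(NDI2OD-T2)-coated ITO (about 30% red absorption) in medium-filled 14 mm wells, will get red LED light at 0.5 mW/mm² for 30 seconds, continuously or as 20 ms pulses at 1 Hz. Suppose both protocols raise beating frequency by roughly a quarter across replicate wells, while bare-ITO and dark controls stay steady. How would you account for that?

Warming is the first alternative I'd consider, because beating is temperature-sensitive and bare ITO doesn't absorb as much light as the film. A 25% rise would need roughly 2 to 3°C. Your film absorbs about 0.15 mW/mm², or at most 0.7 J across the well in 30 seconds. Allowing for conduction into the medium and glass, I estimate roughly 0.3°C at the cells under continuous light. The pulses deliver fifty times less energy and should warm them by only about 0.01°C. Heating is too small, and it would not give similar responses to both protocols.

A direct effect of red light on the cells is also unlikely, since the bare-ITO wells stay steady. The dark controls argue against drift.

I'd attribute the increase to non-thermal stimulation by the excited polymer, most plausibly through photogenerated charge at its interface with the medium. Similar responses at such different doses suggest saturation or a response to light onset, although these data don't distinguish capacitive from photoelectrochemical coupling. You can describe this as polymer-mediated optical modulation of beating rate. To call it pacing, check that beats lock to the 1 Hz pulses and follow a change in pulse frequency.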